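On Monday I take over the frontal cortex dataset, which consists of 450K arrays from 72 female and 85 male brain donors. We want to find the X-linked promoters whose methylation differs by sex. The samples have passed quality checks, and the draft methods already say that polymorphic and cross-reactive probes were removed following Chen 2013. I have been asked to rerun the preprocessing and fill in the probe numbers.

I should count each list's probes by chromosome using the manifest, then switch to a recent polymorphism annotation with proven X coverage. With minor allele frequency set above 1%, that ought to cost around 150–180 X probes.

Our draft sentence would mislead readers. Chen's cross-reactive list reaches both sex chromosomes, but the polymorphic one reaches neither, so X would shrink without ever being screened for variants. Coverage this uneven also rules out estimating my numbers from the whole-array percentage. I'll enter the real removals and name the reference version and cutoff.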